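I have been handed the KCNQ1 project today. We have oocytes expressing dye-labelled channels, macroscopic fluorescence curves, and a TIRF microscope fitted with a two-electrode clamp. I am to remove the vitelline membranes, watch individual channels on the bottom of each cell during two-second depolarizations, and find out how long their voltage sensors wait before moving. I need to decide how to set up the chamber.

Those waiting times mean little unless the bottom membrane charges promptly, and against glass it seals off its own current path. My instinct is BSA, but reducing adhesion leaves hardly any room for saline. I need a wet, conductive spacer within TIRF's roughly 100 nm reach. Polyethylenimine of about 750 kDa serves, polycation though it is. I will apply about 8.6 mg/mL in saline to clean glass for 30 minutes, rinse well and keep it submerged. Its thickness is uncertain, so I will measure charging underneath with di-8-ANEPPS.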